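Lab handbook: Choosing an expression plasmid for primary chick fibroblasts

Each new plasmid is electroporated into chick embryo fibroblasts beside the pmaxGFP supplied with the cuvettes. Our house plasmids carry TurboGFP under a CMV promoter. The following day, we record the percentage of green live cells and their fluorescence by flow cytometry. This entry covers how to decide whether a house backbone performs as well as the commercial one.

The usual approach compares the two percentages directly, which can flatter the kit. Although closely related to the kit's aggregating GFP, nonaggregating TurboGFP tends to give dimmer cells, so more expressers hide in autofluorescence.

1. Clone the house reporter, with its translation start context, into the kit backbone. This matters most, because only identical reporters let you judge the vectors.
2. Match the reporter's position in the transcript, since bicistronic arrangements reduce expression.
3. Electroporate equimolar house plasmid (A), recloned control (B) and pmaxGFP (C). Include a nonfluorescent plasmid to set the gate.
4. Repeat on separate days, because culture conditions shift results.
5. Calculate within-day ratios for percentage and intensity. A/B isolates the vector and B/C the reporter, whereas A/C multiplies the two effects.
6. If A matches B and both trail C, accept the backbone, since the insert explains the gap. If A trails B, examine the promoter and intron.

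Evidence for this reporter effect is limited, so let B/C establish its size in chick cells.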